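Dear student,

A tyrosine-to-phenylalanine swap is supposed to hold a protein in its unphosphorylated state. Yet in one bacterial kinase's tail it can act like phosphorylation, probably because it also breaks a contact between subunits, and the regulation is read backwards.

Likewise, GFP is stripped of lysines so that chains stalled on yeast ribosomes escape destruction and can aggregate. But it accumulates poorly, possibly through misfolding, and aggregation is missed. Each edit removes more than was intended, which brings me to your proposal.

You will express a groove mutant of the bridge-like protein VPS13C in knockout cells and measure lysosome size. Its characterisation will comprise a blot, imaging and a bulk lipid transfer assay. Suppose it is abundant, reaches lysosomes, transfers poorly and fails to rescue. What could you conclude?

Your substitutions could also overreach, with membrane tethering as the unintended loss. Here the error would be to give transfer too much credit. Some transfer mutants of the related ATG2A reportedly tether poorly, though evidence is limited and yours may differ.

Failed rescue cannot establish a transfer requirement while tethering is untested. A protein can reach lysosomes without catching another membrane, and that alone would slow bulk transfer. Compare purified mutant and wild type for liposome capture at several concentrations, with a no-protein control. Until capture proves normal, write that the residues are needed beyond targeting, and that impaired tethering cannot be excluded.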